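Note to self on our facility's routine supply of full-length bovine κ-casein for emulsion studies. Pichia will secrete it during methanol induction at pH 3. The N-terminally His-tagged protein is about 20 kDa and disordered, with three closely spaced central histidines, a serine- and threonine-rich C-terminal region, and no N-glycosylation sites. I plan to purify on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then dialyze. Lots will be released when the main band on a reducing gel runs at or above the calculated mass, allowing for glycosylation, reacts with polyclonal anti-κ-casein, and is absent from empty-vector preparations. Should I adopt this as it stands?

Your release tests need to distinguish full-length κ-casein from its fragments. The empty-vector comparison and antibody make a host protein unlikely, and guanidine and the reducing gel largely deal with associated proteins and disulfide-linked oligomers. But a fragment would also react with a polyclonal antibody and be absent from the control, so your evidence for completeness rests on nickel binding and mobility.

Fragments are a realistic product here. A disordered protein is exposed to proteases throughout induction, and although pH 3 suppresses some of them, it favors aspartic proteases. κ-Casein is famously susceptible to one such enzyme, chymosin, just beyond its central histidines.

Nickel binding does not establish that either end is intact. Anything shortened at the C-terminus keeps the tag. A fragment missing the N-terminus could still bind through the three clustered histidines, which are fully exposed in guanidine. Your 25 mM imidazole may remove it, but I would not assume so.

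That leaves the gel. A clean cut at the chymosin site would give a tagged fragment of roughly 13 kDa, which you would probably reject. Smaller losses are the difficulty. Caseins already migrate anomalously slowly, and Pichia can O-mannosylate the serine- and threonine-rich region without any N-glycosylation sites. A chain missing several kilodaltons could therefore run at or above 20 kDa and pass every test. That matters for emulsions, because trimming either end changes the balance between the hydrophobic anchoring region and the hydrophilic stabilizing tail.

As written, the scheme carries a real risk of releasing clipped protein as full length, so I would not adopt it. Keep the purification, but make release depend on intact-mass analysis showing that the dominant species is the complete chain plus its hexose ladder, trimming with α-mannosidase if needed. Apply that to each lot, since proteolysis can vary between fermentations.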